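A crop scientist would naturally assume that either side of a wheat leaf gives the same water reading. I've just read that some reflectance indices make the underside look wetter, by more than irrigation does. Probably the light is reporting on the leaf's construction as well as its moisture.

I also read that lung cell lines given identical nanoparticle doses can pass them at different speeds. The slower line may simply have more liquid on top for particles to traverse. Both comparisons seem to let an unnoticed difference into the number being compared.

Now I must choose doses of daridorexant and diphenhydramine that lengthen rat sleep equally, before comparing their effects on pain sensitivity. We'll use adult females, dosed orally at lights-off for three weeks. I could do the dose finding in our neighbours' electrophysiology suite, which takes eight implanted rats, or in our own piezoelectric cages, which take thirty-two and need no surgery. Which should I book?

Our cages offer numbers, but they judge an internal state by outward signs, and anything else producing those signs gets added in. Where the leaf has its construction and the culture its liquid, my rats may have spells of lying awake and breathing evenly. Diphenhydramine is a sedating antihistamine, so I suspect that its sleep would be inflated more. I might then attribute a difference in pain to pharmacology when it came from unequal sleep.

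The direct evidence is slim and comes from mice, where piezo error varies with the drug and is particularly large under doxepin and in the dark phase, probably through quiet wakefulness. It gives me no correction factor, but it does mean that a piezo match can't be trusted to rule out duration.

I'll book the suite and record EEG/EMG under vehicle and both drugs at lights-off, rotating the order and allowing washout. I'll accept the doses only when the intervals for total and NREM sleep exclude a sizeable difference relative to the gain, running a second batch if eight rats leave that uncertain.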